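Two reporter genes are supposed to tell worm biologists whether the regulator DAF-16 is active. I read that a sensory mutant can need DAF-16 for its long life while inducing neither, for unknown reasons. What strikes me is that the test recognises activity only when it takes one particular form.

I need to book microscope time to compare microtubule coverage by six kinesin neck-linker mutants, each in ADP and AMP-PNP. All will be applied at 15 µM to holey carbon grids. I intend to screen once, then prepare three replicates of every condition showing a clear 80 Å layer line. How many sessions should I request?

My count rests on a filter that accepts just one form of binding, and whatever binds differently will drop out unseen. Attachment is my DAF-16 activity, and the regular repeat is my pair of reporters. Unlike the worm biologists, I know how the two can separate: mobile heads blur the repeat. I could book too little time and never replicate some well-coated samples.

Since the line mixes order with occupancy, I'll budget for all twelve conditions until I have real-space averages. I'll sum unselected segments and compare the integrated density outside the wall with bare and saturated wild-type controls. Substantial density with a faint line means disorder, and that condition keeps its replicates, even in ADP. Before releasing any sessions, I'll check discordant and borderline conditions by co-sedimentation in the same buffer and nucleotide.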